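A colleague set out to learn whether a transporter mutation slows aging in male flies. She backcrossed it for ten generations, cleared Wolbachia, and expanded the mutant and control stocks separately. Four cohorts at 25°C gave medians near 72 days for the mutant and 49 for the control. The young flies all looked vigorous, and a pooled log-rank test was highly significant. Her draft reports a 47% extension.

Backcrossing, removing Wolbachia, and repeating cohorts are the standard safeguards, but a virus resident in one stock can pass through all three. Nora virus is frequent in vigorous-looking flies. If it took a third off the control's life, an ordinary mutant would appear to live 50% longer. With healthy medians reaching 70–90 days, her data fit that explanation.

She should test both stocks by RT-qPCR, using flies aged at least three weeks, a virus-positive sample, and a host reference transcript. If either is infected, embryos from both need 3% bleach for three minutes and two distilled water rinses of a minute apiece. Their bacteria should come from fresh food, without droppings from untested flies. After two or more generations she should retest, then keep the lines apart from other stocks and check each aged cohort, since flipping can apparently reintroduce infection.

ANOVA on at least three cohort medians should replace the pooled test, which can confuse vials with genotypes. If the control recovers, the extension claim fails. Evidence on Nora's cost is thin, and bleach removes other microbes, so recovery alone would not identify the culprit.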